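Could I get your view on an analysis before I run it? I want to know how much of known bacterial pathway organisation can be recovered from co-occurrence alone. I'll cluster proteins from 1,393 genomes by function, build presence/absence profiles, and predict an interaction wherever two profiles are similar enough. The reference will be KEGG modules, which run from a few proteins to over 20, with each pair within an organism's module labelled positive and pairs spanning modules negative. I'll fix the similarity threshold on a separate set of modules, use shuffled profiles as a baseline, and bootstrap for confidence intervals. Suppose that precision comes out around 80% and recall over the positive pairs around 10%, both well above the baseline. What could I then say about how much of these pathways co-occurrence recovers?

The main difficulty lies in converting a count of pairs into a statement about pathways. A module of n proteins contributes n(n−1)/2 positive pairs, so a module of four contributes 6 while one of twenty contributes 190. Pooled recall is therefore dominated by the largest modules. Recovering ten four-protein modules perfectly while missing three twenty-protein modules gives 60 of 630 pairs, or about 10% recall, even though ten of thirteen modules are complete.

A module also does not need every pair detected to be assembled. Nineteen suitably placed links connect all twenty proteins of a large module, which is exactly 10% of its pairs. The same recall could instead come from one tight cluster of six or seven proteins, with the rest undetected. These cases range from complete connection to recovery of about a third of the members, so the ambiguity is large enough to change the conclusion. Similar profiles tend to form tight clusters, which makes recovered submodules more likely than sparse chains spanning whole pathways. Shuffling and bootstrapping cannot resolve this, because they assess the same pairwise quantity.

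A smaller concern is that some pairs spanning modules are functionally related but labelled negative. This would make precision somewhat conservative as a measure of functional association, but it does not affect recall over the positive pairs.

The supported statement is that, at this threshold, co-occurrence identifies about 10% of within-module pairs, and about 80% of its evaluated predictions join members of the same module. It would not follow that only a tenth of pathway organisation is recovered, and the fraction of proteins correctly linked to their module will probably be considerably higher. To answer the intended question, report for each module the fraction of proteins with at least one correct link and the fraction in its largest connected component, stratified by module size. Then cluster the whole predicted network and score those clusters against KEGG for completeness and purity, so that false links merging modules are also counted.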